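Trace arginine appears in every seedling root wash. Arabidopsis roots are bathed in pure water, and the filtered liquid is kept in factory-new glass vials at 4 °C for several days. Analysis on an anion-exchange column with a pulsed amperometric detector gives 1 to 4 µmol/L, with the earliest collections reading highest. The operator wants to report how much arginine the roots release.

Store pure water in identical vials for your longest holding time, and inject it alongside freshly filled blanks. Unwashed glass gives a peak that overlaps weakly retained arginine and grows with storage, potentially to a few µmol/L within a week. That could explain much of this signal, and fresh standards would not correct it. The amount is uncertain for any given supplier, so convert your own blank peak to apparent arginine, b. Unless true concentrations exceed 20b, expect at least about 5% excess, and collect new washes in polypropylene, using it for standards and blanks as well.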